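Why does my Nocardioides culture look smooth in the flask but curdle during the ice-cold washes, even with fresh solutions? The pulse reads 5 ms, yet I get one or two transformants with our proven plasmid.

My best bet is the cold itself. Ice-cold washes can make some soil actinomycetes clump, even when the same protocol suits a close relative. Clumps probably shield cells from the DNA and take the pulse unevenly, and 5 ms only tells you that the sample is low in salt. Skip icing the culture, wash at room temperature, and chill only the finished suspension.

This may not hold for your strain, so split an early to mid-log culture three ways, washing in 10% glycerol on ice, at room temperature, and at room temperature with 0.05% Tween 80. Spin at about 3,000 g, and work each pellet into a smooth paste before topping up. Match the final densities, compare clumping under a microscope, then chill all three equally and pulse straight away. Plate dilutions without antibiotic before and after the pulse, remembering that a whole clump gives one colony.

If the curds are stringy or viability falls without clumping to explain it, suspect lysis instead. Add 0.5 M sucrose to the washes and cut back any glycine or ampicillin in the culture.

If smooth cells survive well but still won't transform, the wall is the next suspect. Try 0.5 to 1% glycine for the last couple of doublings, and compare 12.5 with 18 kV/cm. Recover for at least four hours, or overnight, at growth temperature.

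Unless the plasmid was proven in this very strain, restriction or a poorly functioning replicon could also be responsible. Test DNA from a dam/dcm-negative E. coli, and check your few colonies by PCR, since they may be spontaneous resistant mutants. If they are real, plasmid recovered from them should bypass restriction. Conjugation from E. coli S17-1 is the fallback if your vector has an oriT.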